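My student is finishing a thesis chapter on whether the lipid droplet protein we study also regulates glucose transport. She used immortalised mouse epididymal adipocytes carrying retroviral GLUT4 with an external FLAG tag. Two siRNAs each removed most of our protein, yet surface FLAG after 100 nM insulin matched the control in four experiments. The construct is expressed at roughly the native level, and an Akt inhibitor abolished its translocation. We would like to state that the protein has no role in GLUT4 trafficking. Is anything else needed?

Yes, she needs to repeat the knockdown in the cells from which the FLAG line was made. For now, the chapter can say that FLAG-GLUT4 did not respond. Sensitivity to an acute inhibitor does not guarantee sensitivity to gene silencing, and an apparently normal reporter can stay flat while native GLUT4 changes substantially.

One experiment can test both her protein and the line.

1. Plate and differentiate parental and FLAG cells in parallel. Use her two siRNAs, a non-targeting control, and a set of ten or so known regulators that includes Stx6, Stx16, Vps45, Rab10 and Trarg1. Blot for comparable knockdown. Akt1/2 and Tbc1d4 are too unpredictable to anchor the set.
2. Include basal and 0.5–1 nM insulin conditions as well as 100 nM, each for 20 minutes in medium buffered with bicarbonate.
3. Chill the living parental cells, stain with LM048 without glucose, and only then fix. Insulin should raise staining around fivefold, and GLUT4 siRNA should reduce it. If not, switch to plasma membrane fractionation backed by glucose uptake.
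4. Stain FLAG on the reporter cells, co-stain both lines for surface transferrin receptor, and quantify total GLUT4 so that protein loss is visible.
5. Normalise every knockdown by dividing by its own line's non-targeting signal for that cargo and dose. Fit FLAG-line response = intercept + slope × parental response.
6. Trust the line if the GLUT4 slope is about one and deviations resemble replicate error. A shallow GLUT4 slope with receptor responses that match means the reporter is missing effects. Shallow slopes for both send her back to transfection and noise.

This blunting is known from a single construct, and whether extra GLUT4, the tag, the promoter or normalisation causes it is unresolved. Her line may be fine, but the chapter's conclusion should rest on what her siRNAs do to native GLUT4.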